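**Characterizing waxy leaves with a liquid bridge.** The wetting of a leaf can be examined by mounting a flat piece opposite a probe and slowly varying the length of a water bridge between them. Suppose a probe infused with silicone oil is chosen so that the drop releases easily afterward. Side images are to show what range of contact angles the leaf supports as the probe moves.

Oil from such a probe need not lubricate the sample. In slow glycerol–water bridges, it reaches silanized glass, widens the angle range and removes the advancing and receding plateaus, while the infused end does most of the sliding. Whether leaves respond likewise is unknown, so assume neither slipperiness nor dry behavior. Measure angle and contact radius against gap at both leaf and probe, with oil present. This captures unequal motion, although its predictions have not been weighed against dry-angle predictions. Report the result as the leaf's range with that oil present.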